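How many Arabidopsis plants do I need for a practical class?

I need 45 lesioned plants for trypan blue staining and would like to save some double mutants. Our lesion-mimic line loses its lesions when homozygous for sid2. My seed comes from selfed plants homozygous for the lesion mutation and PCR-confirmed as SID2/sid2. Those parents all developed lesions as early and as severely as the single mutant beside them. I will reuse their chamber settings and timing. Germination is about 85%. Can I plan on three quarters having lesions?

You can. That expectation fails when one defective copy of the suppressor already prevents lesions. This happens with sid2 in the atips1 background, where the ratio reverses to three clean plants per lesioned one. Dominance depends on background and conditions, however, and your confirmed heterozygotes were fully lesioned under the settings you will use. Suppression is recessive in your material, so follow the standard plan.

1. Work out the expected fraction. A quarter of the offspring will have two functional SID2 copies and half will have one. Both groups should form lesions, while the remaining quarter stay clean. This gives p = 0.75.

2. Add a margin for chance. Sixty plants would give 45 on average, leaving you short almost half the time. For roughly 97.5% confidence, choose N so that Np − 2√(Np(1−p)) is at least 45. With 70 plants, the expected count is 52.5 and the margin is about 7.2, which just meets your target.

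3. Allow for germination. Dividing 70 by 0.85 and rounding up gives 83 seeds. Sowing about 90 leaves a few spares.

4. Grow them as you grew the parents, with the same light, day length and age at induction. Include a few single lesion mutants to show that induction worked, and score the family once those controls have clear lesions.

5. Give the lesioned plants to the class and keep the clean ones. From 70 plants, expect around 17 or 18 clean individuals, which should be your double homozygotes. Confirm the few you save with your routine PCR, as you would for any new stock, and collect their seed separately.

There is no reason to triple the sowing or run a separate dominance test, because the parents have already shown you what one sid2 copy does in this line.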